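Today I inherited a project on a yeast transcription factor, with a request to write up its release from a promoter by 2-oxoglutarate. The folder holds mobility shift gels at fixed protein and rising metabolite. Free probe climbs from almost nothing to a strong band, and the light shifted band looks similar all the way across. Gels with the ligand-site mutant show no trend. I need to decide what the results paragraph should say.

The shifted band isn't fading, so something else is supplying that free probe. The metabolite may be keeping protein and DNA from precipitating. I can't lean on the mutant, because losing ligand binding would abolish that effect too.

I'll tally both bands, wells and smear against the protein-free lane to see whether stuck or unrecovered DNA explains the gain. Next I'll spin samples, confirm that most material stays dissolved, and fit solution Kd values with and without saturating metabolite. I'll write "release" only if the weakening plainly exceeds my replicate spread and whatever a nonbinding analogue does.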